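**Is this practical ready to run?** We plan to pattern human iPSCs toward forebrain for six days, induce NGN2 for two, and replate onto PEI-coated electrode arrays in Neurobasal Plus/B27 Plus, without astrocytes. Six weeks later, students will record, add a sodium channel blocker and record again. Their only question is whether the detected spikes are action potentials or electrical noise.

**Best answer:** Firing is slow to develop without astrocytes, but six weeks is ample.

What made me pause is that very young cells go straight into a rich supplement. Cells whose fate is unsettled can take ingredients as developmental instructions, which spoils any conclusion that depends on their identity. Immediate Plus does push NGN2 neurons posterior, even after forebrain patterning, possibly through retinoids. A forebrain study would therefore need a week in standard Neurobasal with B27 without vitamin A before switching.

Your students, however, are asking only whether the spikes are action potentials. The shift may well happen, but the shifted neurons still fire, and their firing still depends on sodium channels. An effective block will remove real spikes and leave instrument noise, whichever brain region the cells resemble. Replate directly into Plus and run the practical as written.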